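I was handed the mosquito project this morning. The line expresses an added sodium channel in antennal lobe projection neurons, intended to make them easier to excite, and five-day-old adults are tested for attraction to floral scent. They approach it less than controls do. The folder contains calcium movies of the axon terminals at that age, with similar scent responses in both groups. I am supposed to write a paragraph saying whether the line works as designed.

I cannot answer from these movies. After days of expression, terminals might show ordinary calcium with hardly any spikes behind it. I only know that for NaChBac in Drosophila Kenyon cells, so I must test it here.

I need somatic current-clamp recordings from five-day-old adults and matched channel-free controls. I will step up the current and count sharp spikes, logging plateaus apart. Extra spikes per step would validate the line, whereas a deficit would mean we suppressed it. Should patching fail, I will image cell bodies and average them all, non-responders included.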